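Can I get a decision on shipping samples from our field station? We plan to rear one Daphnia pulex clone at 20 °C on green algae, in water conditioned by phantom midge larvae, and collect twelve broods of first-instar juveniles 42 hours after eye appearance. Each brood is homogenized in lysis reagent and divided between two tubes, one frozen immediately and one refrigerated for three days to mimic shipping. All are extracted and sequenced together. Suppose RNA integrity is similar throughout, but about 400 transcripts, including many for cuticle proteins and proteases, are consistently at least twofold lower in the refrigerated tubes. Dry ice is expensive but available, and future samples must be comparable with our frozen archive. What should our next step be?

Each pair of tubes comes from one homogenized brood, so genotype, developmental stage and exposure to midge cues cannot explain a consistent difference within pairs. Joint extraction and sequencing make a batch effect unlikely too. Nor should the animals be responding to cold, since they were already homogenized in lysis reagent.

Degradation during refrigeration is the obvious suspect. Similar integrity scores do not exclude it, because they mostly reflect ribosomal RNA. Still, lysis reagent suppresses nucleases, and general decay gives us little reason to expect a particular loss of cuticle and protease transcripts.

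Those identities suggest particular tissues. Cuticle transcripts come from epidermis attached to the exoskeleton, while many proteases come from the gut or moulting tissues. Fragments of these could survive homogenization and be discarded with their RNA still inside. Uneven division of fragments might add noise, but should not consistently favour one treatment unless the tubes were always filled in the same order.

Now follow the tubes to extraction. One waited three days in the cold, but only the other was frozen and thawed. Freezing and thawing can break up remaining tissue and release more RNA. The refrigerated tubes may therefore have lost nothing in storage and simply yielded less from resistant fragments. That is only a possibility, however, and these data cannot separate it from selective decay during the three days.

Does the shipping decision depend on which is true? If some transcripts decay in the refrigerator, immediate freezing protects them. If freezing helps release them, immediate freezing reproduces the recovery in your archive. Both explanations lead to the same handling, and it is already available to you.

The cost of a mismatch is also clear. About 400 transcripts would differ at least twofold for reasons unrelated to the animals. Discarding them would sacrifice cuticle genes that could matter in a response to midge larvae, and correcting them would assume that every parcel experiences the same time and temperature as your refrigerator. Dry ice is mostly a cost per box, so sending many tubes together will soften the expense.

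Freeze the homogenates immediately at the station and ship them in batches on dry ice, packing enough to outlast a courier delay. I am confident that the refrigerated handling distorts the profile and that frozen shipping is the right next step, although the mechanism remains unknown.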